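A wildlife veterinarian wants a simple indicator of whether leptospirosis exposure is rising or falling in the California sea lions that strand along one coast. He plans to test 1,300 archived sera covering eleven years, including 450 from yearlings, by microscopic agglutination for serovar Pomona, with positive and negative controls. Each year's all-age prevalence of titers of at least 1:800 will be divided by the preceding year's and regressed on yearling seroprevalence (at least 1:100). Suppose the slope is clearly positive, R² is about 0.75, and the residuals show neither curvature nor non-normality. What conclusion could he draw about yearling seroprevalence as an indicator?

Yearlings appear on both sides of this regression. They supply the predictor and about 35% of the sera behind the all-age prevalence, so a year that happens to include extra high-titer yearlings will push both variables up. The question is whether that shared sampling error could account for a relationship this strong.

An average year has about 118 sera, including 41 yearlings. If true prevalence never changed and sampling variance were similar across ages, yearlings would explain roughly a third of the noise in that year's all-age prevalence. Dividing by the previous year's value adds independent noise, roughly halving that share, and the different titer cutoffs weaken the link further. Overlap alone would thus be expected to give an R² of roughly 0.2 or less. It may flatter the fit somewhat, but it is a poor explanation for 0.75. Real swings in yearling exposure also feed into the all-age figure, but these are part of what he wants to track, since yearlings belong to the stranded population.

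The relationship also makes biological sense. Yearlings have had little time to encounter Leptospira, so even a modest titer points to recent exposure, whereas older animals can retain low titers from earlier years. Titers of at least 1:800 pick out mainly recent or active infection at any age.

He can therefore conclude that yearling seroprevalence is a useful, simple indicator of whether Pomona exposure is rising or falling among sea lions stranding on this coast. It accounts for about three quarters of the variation in the ten year-to-year ratios, and the residuals give no reason to reject a straight line. The yearling seroprevalence at which the fitted ratio equals 1 is his approximate dividing point: values well above it indicate an increase over the previous year, and values well below it indicate a decline.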